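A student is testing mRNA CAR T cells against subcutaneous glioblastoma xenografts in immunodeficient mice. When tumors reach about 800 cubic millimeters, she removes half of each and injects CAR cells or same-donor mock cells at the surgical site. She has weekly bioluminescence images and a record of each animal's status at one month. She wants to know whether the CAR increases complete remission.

Suppose mock cells cure a fraction b of mice, and the CAR cures a fraction c of the rest. CAR remission is then b + (1−b)c, so the observable advantage is (1−b)c.

After near-total resection, locally injected unexpanded cells can push b to 0.8 or higher, shrinking that advantage and making tumor burden during days 2–8 the better endpoint. Here, half of a large tumor remains. Mock cells should rarely clear such bulk, so b is near zero and the advantage is approximately c.

Compare one-month remission as intended, using Fisher's exact test, and report the difference with its confidence interval.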